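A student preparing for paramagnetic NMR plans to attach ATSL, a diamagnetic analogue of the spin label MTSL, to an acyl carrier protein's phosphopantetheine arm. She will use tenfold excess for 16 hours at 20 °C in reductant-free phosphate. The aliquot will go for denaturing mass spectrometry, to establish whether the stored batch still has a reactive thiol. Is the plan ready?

Loss of the disulfide-linked label is the usual fear, but the buffer contains nothing to reduce it.

A substitute label also invites caution, because different appendages favour different contacts. On this arm, ATSL can produce two long-lived states, probably docked against the protein. They double NMR peaks and can exaggerate calculated distances, which is why an NMR reference is best made by reducing the MTSL sample with ascorbate.

That error, however, requires a measurement sensitive to conformation. This aliquot will only be weighed, and both states have the same mass. Either one proves that the thiol reacted.

She should proceed with ATSL as written, remove excess reagent, and look for the mass of holo protein plus one label.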